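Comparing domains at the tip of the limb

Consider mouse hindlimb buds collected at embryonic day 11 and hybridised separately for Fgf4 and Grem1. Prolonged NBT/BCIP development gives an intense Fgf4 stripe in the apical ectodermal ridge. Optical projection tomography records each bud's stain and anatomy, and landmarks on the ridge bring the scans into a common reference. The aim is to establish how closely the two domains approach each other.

Dense precipitate blocks the autofluorescence from which anatomy is reconstructed, so an intensely stained ridge disappears as a landmark. Its signal does not shift outward as intuition suggests. It maps into the mesenchyme and can falsely overlap domains there.

Detect the ridge transcript with a peroxidase-linked antibody and fluorescent tyramide in specimens fixed without glutaraldehyde. Compute the warp from anatomy and reuse it for the signal. The benefit has not been quantified, and contiguous layers remain unreliable after warping. Verify the boundary in unwarped scans or double-labelled sections.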